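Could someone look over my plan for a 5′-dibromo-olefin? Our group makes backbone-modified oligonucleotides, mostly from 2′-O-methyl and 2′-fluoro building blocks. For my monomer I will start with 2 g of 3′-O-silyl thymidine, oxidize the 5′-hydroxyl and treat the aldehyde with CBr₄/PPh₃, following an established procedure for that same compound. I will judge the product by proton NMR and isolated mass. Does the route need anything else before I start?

Whether a nucleoside gets through 5′-oxidation and CBr₄/PPh₃ olefination with its base unprotected depends on which nucleoside it is. With 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, the unprotected route gives extremely low yields and a highly polar compound that won't convert on heating or standing. The uracil probably takes part in a side reaction. For those two, you would benzoylate N3 before freeing the 5′-hydroxyl and follow the complete N3-benzoyl procedure, which gives about 50–55% over oxidation and olefination.

Your monomer, though, comes from thymidine, and you are using a procedure established for that very compound. Thymidine can go through this chemistry with its N3-H free. That holds whatever the explanation for the uridines' behavior turns out to be. Adding a benzoyl would cost you a protection step and a later removal without solving any problem that you have.

Take the ordinary care over dry solvent and a dry aldehyde, and confirm the product by NMR as you intended. Leave the base unprotected and run your procedure as written.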